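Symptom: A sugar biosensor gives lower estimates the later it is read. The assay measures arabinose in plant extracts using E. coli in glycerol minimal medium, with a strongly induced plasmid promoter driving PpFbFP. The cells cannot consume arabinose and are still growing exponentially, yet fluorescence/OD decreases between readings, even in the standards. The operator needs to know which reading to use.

Likely cause: At high expression in this medium, PpFbFP can lose signal per biomass while the sensing promoter remains steady. Degradation is partly responsible, and insufficient flavin may contribute. Simply choosing an earlier reading leaves the drift unexplained.

Remedy: Rebuild the sensor with iLOV, plus a GFP version in the same vector and strain. Run both with aeration across your standards, subtracting the fluorescence/OD of nonexpressing cells. Recalibrate with iLOV under conditions where the two time profiles agree. Investigate the promoter only if GFP declines as well.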